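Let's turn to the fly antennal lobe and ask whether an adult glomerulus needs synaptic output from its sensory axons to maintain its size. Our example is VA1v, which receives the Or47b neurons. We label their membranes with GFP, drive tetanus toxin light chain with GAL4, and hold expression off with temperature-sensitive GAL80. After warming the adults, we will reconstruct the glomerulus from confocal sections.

You may be tempted to warm young flies to 30°C for a week or two, just to be thorough. Suppose the glomerulus then looks small. What have you learned? Very little, because this toxin can damage axons as well as silence them. Would a catalytically dead toxin help? It removes both effects together, so you still couldn't say which one mattered.

Think of the incubator dial as setting a drug dose. More heat gives more toxin, and young adults tolerate it worst. So we grow our flies at 17°C and let the adults spend about eight more days there. Only then do we warm them, to just 27.5°C, for just four days or so. Dead-toxin controls follow the same calendar. Around day 12 we compare raw volumes, since normalizing each genotype to itself would erase our answer.

The recipe has a narrow basis, one receptor class, and some injury may remain. Have a blinded colleague look for beads, fragments and missing axons, and test the block by imaging projection neurons. Keep the gentlest treatment that stops transmission.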